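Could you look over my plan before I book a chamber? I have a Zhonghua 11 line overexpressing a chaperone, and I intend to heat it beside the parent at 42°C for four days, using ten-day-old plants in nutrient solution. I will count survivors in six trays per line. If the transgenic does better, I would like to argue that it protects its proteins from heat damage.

Book two chambers, and run both lines at 65% relative humidity and in saturated air. Zhonghua 11 shoots dehydrate during days at 42°C even with the roots in solution, and more plants survive when the air is saturated. A line that conserves water loses some of its advantage there, so winning in one chamber would not tell you that proteins were protected.

Replenish the solution daily, log leaf and solution temperatures, and count survivors after ten days of recovery. Lengthen the heating if nearly everything survives the humid treatment, since that alone would compress the gap.

Grow extra plants for leaf samples through 36 hours. Take fresh weight, turgid weight after an overnight soak, and dry weight, then calculate relative water content as 100 × (fresh − dry)/(turgid − dry).

If the transgenic holds more water and its lead shrinks in saturated air, include water retention in your explanation. If it keeps its lead while both lines are equally hydrated and equally hot, go on to test protein protection directly.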